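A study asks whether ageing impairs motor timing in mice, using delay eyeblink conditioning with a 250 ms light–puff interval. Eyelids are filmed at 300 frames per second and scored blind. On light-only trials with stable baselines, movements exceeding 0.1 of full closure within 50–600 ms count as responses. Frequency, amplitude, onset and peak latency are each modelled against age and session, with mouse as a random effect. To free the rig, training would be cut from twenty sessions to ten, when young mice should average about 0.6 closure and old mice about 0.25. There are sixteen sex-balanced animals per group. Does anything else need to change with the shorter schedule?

On a light-only trial in session ten, a young mouse sees the light and begins closing its eyelid towards 0.6. Suppose an old mouse starts at the same instant and follows exactly the same time course, but towards 0.25. The young eyelid passes 0.1 a sixth of the way through its movement, whereas the old eyelid must complete two fifths. For an illustrative linear rise lasting 150 ms, those crossings come 25 and 60 ms after movement begins. If onset is read at the response threshold, a 35 ms ageing deficit appears between animals with identical timing.

The trace then has to qualify for analysis. Weak responses fall below 0.1 more often in old mice, so their latencies come from a more selected set of trials. Peak latency is unaffected by simple scaling, but a shallow peak is harder to locate, and timing can itself sharpen as learning proceeds. An old mouse stopped halfway through acquisition could therefore look poorly timed because it is still learning. Twenty sessions would have given it a chance to catch up, while ten builds the gap into the endpoint.

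Other risks are already covered. Frames arrive about every 3.3 ms, which is ample resolution. Light-only trials exclude the puff reflex, stable baselines exclude eyelids already moving, and blind scoring and the mouse random effect handle observer bias and repeated measurements. Including session in the model, however, equates only the amount of practice, and sixteen animals per group cannot average away a systematic bias.

The recordings should already contain a fairer comparison, because young mice pass through amplitudes near 0.25 earlier in training. Using those sessions costs no rig time.

The schedule can drop to ten sessions, with two changes to the analysis. Define onset at a fixed fraction of each response's own peak, and compare latencies between ages over sessions with matched mean amplitude. A difference that persists would support impaired timing during acquisition, while one that disappears should be reported as weaker or slower conditioning without evidence of a separate timing deficit.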